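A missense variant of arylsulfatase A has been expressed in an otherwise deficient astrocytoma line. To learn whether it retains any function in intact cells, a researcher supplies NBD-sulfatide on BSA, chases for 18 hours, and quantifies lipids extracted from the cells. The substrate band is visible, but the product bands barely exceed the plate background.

At low activity, product signal is roughly proportional to uptake × fraction degraded × fraction recovered. Revealing the middle term requires raising the other two.

Sulfatide is anionic, so a cationic DNA carrier can improve uptake. Per 35 mm dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and load for 6 hours. Expect roughly three to four times BSA's delivery, but check both carriers, since evidence is limited.

Products mostly exit cells, making recovery from extracts poor. Therefore wash, chase for 18 hours, and quantify products from the medium by C18 extraction and TLC.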